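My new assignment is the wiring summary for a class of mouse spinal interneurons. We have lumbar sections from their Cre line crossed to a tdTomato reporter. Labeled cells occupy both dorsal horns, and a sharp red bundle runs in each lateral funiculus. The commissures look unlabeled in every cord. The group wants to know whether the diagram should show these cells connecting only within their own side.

I cannot draw that yet. Tightly packed fibers can shine at labeling levels that leave solitary ones invisible, so those bundles do not vouch for the commissures. Crossed endings would also blend into the other side's red processes.

I will put a strong Cre-dependent green tracer into one dorsal horn. The cortical starting recipe is 200 nL of AAV2-CAG-Flex-ArchT-GFP for three to four weeks, which I must adapt to the cord. I will try several segments and include the largest injections that stay unilateral, judging each negative by its injection size. Green cell bodies must be red as well and remain in the intended laminae and side.

Then I will search serial sections of the opposite gray matter, mirror position first, along with the commissures. Endings there count even without a visible crossing.

The evidence behind this comes from one cortical line, so only my own comparison will show whether it applies here. Until then, the crossed connection is marked "not excluded." If tracing is negative, I will list segments and sizes and seek single-axon reconstructions.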